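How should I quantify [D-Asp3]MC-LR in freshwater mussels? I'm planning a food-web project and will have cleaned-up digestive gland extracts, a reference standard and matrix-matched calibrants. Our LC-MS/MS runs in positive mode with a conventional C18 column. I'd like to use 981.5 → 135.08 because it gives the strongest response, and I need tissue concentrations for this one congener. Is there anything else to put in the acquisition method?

A peak in that channel forms whenever something of m/z 981.5 elutes and sheds the Adda terminus. Your congener does so, and so do dmAdda variants, which are missing a backbone methyl from Adda. Matrix matching won't remove their contribution. They overlap the analyte on polar-embedded C18 in engineered E. coli extract, but neither their occurrence in mussels nor their overlap on your column is established, so test your own material.

Add 539.3, 375.2 and 599.4, all needed to identify the analyte. Also add 553.3, 361.2 and 585.3. Inject actual gland extracts and the standard in one sequence. If the second set rises in unison under your peak, exceeding anything in the standard, the variants are contributing.

In that event, 539.3 is the first quantifier to try, with 375.2 as qualifier. They're weak at trace levels and quantitatively unproven, so validate them and their limits, and verify separation from a standard of [Dha7]MC-LR, which shares 539.3.

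Use 135.08 if the second set is absent with adequate sensitivity. If it's present, publish summed isomers unless you have validated a selective transition.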